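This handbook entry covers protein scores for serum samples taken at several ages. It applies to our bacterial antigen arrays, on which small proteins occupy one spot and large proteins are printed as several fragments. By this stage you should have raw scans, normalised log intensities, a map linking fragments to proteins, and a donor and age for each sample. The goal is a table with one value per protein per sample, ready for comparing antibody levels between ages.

1. Test whether fragments move together before choosing a score. For each donor and protein, calculate Pearson correlations across timepoints for all fragment pairs, then average over pairs and donors to reduce noise. The brightest fragment may be high from the first sample, in which case the maximum hides changes in the others. Checking whether the top fragment switches will miss this, because it stays on top.

2. Use proteins near background as a reference. Fragments of real antigens should generally correlate better, so flag any strongly bound protein whose fragments do not.

3. Plot fragments against age, starting with flagged proteins, and look for saturation in the raw scans. Low correlation can mean either a flat, bright fragment above changing ones or a single responder among silent ones, and these need different scores.

4. Retain consistently bright fragments, which may represent the strongest real binding. Where possible, probe a slide with human monoclonal antibodies of unrelated specificity. If they do not bind, nonspecific capture is less likely.

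5. Where a dominant fragment masks change, use the mean of all k log signals, (x₁ + … + xₖ)/k. Include the dominant fragment and keep the set identical at every age. A rise of d in all the others then appears as d(k − 1)/k, where the maximum would show nothing. Single-spot proteins keep their value.

6. Overlay the mean, maximum and fragment trends. Averaging only lessens the masking, so if the protein still looks nearly flat, also report its dominant region and remaining fragments separately.

7. Keep the maximum for simple recognition calls or a lone unsaturated responder, which averaging would dilute. Either score works for parallel fragments. Evidence for masking is limited to one protein family, with saturation unproven, so run these checks on each new antigen set.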